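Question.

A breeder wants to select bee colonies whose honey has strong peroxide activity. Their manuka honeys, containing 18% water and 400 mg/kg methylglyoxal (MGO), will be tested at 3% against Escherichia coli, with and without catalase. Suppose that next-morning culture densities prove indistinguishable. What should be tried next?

Model answer.

Any retry still defines a contribution by what one treatment abolishes, so anything else it weakens is counted too. Capsaicin, used to silence sensory nerves, also suppresses a vessel's nitric oxide production, inflating the nerves' apparent role in dilation. Catalase is known to have a comparable reach: it can reduce inhibition by MGO alone. A more sensitive assay could therefore reward colonies for peroxide activity their honey lacks.

Switch to 24-hour growth curves, since dilute manuka mainly prolongs lag and delayed cultures catch up. Alongside, run artificial honey with 400 mg/kg MGO, also at 3%, with and without catalase. Measure delays against the corresponding broth controls. Shortlist colonies only where catalase removes clearly more delay from their honey than from the artificial one.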